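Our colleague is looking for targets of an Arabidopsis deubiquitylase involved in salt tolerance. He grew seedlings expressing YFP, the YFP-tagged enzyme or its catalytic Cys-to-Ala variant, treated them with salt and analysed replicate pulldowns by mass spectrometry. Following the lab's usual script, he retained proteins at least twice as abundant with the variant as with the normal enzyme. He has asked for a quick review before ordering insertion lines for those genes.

The samples are suitable, but he should reanalyse them before ordering seed. His script assumes that disabling the enzyme makes it hold substrates more tightly. A Cys-to-Ala variant can instead hold free ubiquitin and lose a substrate, probably because the site is already filled. Any target recovered only by the normal enzyme has been deleted from his list.

The essential repair is to test wild type against YFP as its own discovery comparison. He should test the variant against YFP too, and pool the two hit lists. Twofold enrichment and a 5% false discovery rate are reasonable initial thresholds.

For each hit, he can then calculate:

log2[(protein/bait in variant) ÷ (protein/bait in wild type)]

A positive score points towards trapping, and a negative one towards binding that requires an unaltered or vacant site. A score around zero leaves the question open. Proteins repeatedly detected with wild type and never with the variant must be retained, even though the script cannot compute their ratio.

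Substrate loss of this kind rests on qualitative blots of one enzyme, so he should check how his plant protein behaves. Starting conditions for a small pulldown, which may need adapting to seedlings, are 0.5% NP-40, 20 mM N-ethylmaleimide and low-salt Benzonase digestion, followed by extraction and washes at 300 mM NaCl. On a ubiquitin blot, a high-molecular-weight smear would support trapping. Intense variant-specific bands at 8–17 kDa would be reason to pursue the wild-type-only proteins first.

Shortlisted interactions need reciprocal and endogenous immunoprecipitation, with ethidium bromide where DNA might link the partners. To establish cleavage, he should isolate the candidate from seedlings stimulated to ubiquitylate it, wash with 1 M NaCl, add recombinant enzyme or tag alone, and probe for ubiquitin. A knockout of the enzyme cannot settle this alone, because it may also disrupt events leading to the target's ubiquitylation.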